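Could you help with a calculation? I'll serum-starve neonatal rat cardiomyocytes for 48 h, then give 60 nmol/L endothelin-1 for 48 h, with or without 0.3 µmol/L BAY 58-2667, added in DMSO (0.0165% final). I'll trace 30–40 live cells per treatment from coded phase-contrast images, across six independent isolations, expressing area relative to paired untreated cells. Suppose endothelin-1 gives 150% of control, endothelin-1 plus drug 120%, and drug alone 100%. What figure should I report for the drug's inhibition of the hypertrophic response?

The hypertrophic response is the increase in area above untreated cells, so the baseline must be subtracted first. Endothelin-1 raises area from 100% to 150%, a response of 50 percentage points. With BAY 58-2667 present, area rises from the drug-alone value of 100% to 120%, a response of 20 points. The drug therefore removes 30 of the 50 points.

One possible concern is that DMSO itself alters cell growth over 48 hours and accounts for some of that reduction. However, 0.0165% is only about 2 mmol/L, roughly sixfold below the 0.1% routinely tolerated as a vehicle in cell culture. To explain even a third of the effect, it would have to remove 10 points of stimulated growth, which is implausible at this concentration. The drug-alone group also contains DMSO and remains at 100%, arguing against general shrinkage by either solvent or drug. That does not strictly exclude an effect confined to stimulated cells, which matching the vehicle across groups would cover, but it gives no reason to adjust the figure.

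The figure to report is 60% inhibition of the endothelin-1-induced increase in cell area, calculated as (150 − 120)/(150 − 100) × 100. The group values of 150%, 120% and 100% should accompany it, with uncertainty based on the six isolations. Dividing 30 by 150 gives 20%, which describes the reduction in total cell area and would understate inhibition of the hypertrophic response.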